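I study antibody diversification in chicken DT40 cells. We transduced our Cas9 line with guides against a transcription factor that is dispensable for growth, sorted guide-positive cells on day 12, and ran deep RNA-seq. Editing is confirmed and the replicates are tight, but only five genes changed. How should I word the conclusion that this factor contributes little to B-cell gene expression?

Write instead: "Few genes differed on day 12; an earlier response may have been missed." In fast-growing pools, widespread changes can appear on days 3–5 and vanish by about day 7, even after sorting and for dispensable genes. Functional cells may outgrow the knockouts, or the knockouts may adapt. Depth, tight replicates and confirmed editing exclude neither.

Repeat with a day 4 harvest and time-matched controls before concluding anything. Such fading is not seen consistently across labs, so collect day 12 from the same cultures to test it in DT40.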